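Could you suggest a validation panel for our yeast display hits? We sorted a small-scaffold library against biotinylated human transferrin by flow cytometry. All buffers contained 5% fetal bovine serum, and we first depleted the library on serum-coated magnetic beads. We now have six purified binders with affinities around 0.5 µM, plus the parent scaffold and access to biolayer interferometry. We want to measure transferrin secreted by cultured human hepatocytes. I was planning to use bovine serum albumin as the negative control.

Put purified bovine transferrin at the top of your panel. Your serum contains it, and it shares your target's fold. Neither depletion nor sorting in serum proves that clones recognising it are gone. A clone could bind both transferrins equally well and still pass your albumin control.

1. List the proteins in every blocker you used, and look for other relatives of transferrin by fold as well as sequence.
2. Compare capture of saved yeast pools from each round on target-coated and serum-only beads. High serum-only binding may reflect cross-reactive clones, although low binding does not replace the next steps.
3. Obtain purified bovine and human transferrin in the same iron-loading state, and record that state, because iron changes their conformation.
4. Immobilise both at similar, low densities. Titrate each binder in twofold steps from about 0.08 to 10 µM, extending downward if responses saturate.
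5. Test binding to albumin at the top concentration. Add an unrelated protein of similar charge if you have a spare sensor.
6. Run the parent scaffold against the whole panel to see whether binding was acquired.
7. Report Kd(bovine transferrin)/Kd(human transferrin) for each clone, using the same orientation and fitting model. A ratio near one means no discrimination. Any Kd above 10 µM is approximate, and oligomeric binders may give apparent affinities that change with orientation.

Binding to bovine transferrin, with unrelated proteins and the parent negative, suggests a shared epitope. Binding to unrelated proteins suggests stickiness. Either could disturb your measurements if the hepatocyte medium contains serum.

The evidence that depletion can fail is limited and does not tell us how often it happens, so let these titrations decide. If selectivity is inadequate, sort again with a transferrin-free blocker, counter-select with purified bovine transferrin, and repeat the measurements.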